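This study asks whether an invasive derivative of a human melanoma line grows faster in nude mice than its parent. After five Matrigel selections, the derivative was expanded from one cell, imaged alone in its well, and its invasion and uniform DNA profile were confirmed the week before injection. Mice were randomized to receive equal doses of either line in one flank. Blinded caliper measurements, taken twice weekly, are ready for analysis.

We will compare growth directly between the two groups. Such a comparison can mislead when a selected line is an uncloned pool, because leftover parental-like cells may produce the tumors even though the pool remains invasive. That design requires comparing a marker's frequency in the inoculum and in each lesion. Our derivative descends from a single cell and was verified just before use, so selection has left no parental-like cells in it. We will therefore not track subpopulations.

Tumor volume will be calculated as length times width squared, divided by two. We will fit log volume with a mixed-effects model containing line, day and their interaction, with a random intercept and slope for each mouse. The interaction estimates the difference in growth rate and will be reported with its 95% confidence interval. The proportion of mice forming tumors and any early removals will be reported separately.

We will attribute the derivative group's growth to this clone. One clone cannot establish that invasiveness itself causes any difference.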